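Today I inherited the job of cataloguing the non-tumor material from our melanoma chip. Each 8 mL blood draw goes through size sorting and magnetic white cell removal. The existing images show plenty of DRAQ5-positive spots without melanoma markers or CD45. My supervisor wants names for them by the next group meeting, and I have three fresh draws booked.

I shouldn't assume these are whole cells. Bare nuclei could easily outnumber erythroblasts here, and extra surface antibodies would miss them. I'll add fluorescent concanavalin A for the nuclear envelope, setting the cutoff with isolated nuclei against intact cells, which can also bind it.

Lectin-positive spots negative for tumor markers, CD45/CD16, glycophorin A and CD41 will count as bare nuclei, provided brightfield shows no cytoplasm. With the three blood lineages, that could explain over nine tenths of the background. Until then, my slide will say, "These are probably a mixture led by bare nuclei, but this is unconfirmed."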